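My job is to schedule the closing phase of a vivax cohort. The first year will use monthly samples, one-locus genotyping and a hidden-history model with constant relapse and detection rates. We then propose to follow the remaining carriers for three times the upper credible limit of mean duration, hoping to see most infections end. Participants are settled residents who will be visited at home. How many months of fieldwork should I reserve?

Dropout is the obvious threat, but home visits to settled residents should keep it manageable.

My stopping date, though, rests on a length inferred from scattered sightings, in which "still here" and "back again" look alike. An interval calculated from such data expresses uncertainty within the model's account of events. If that account is systematically wrong, the whole interval moves with it.

In our cohort, "back again" means a relapse sharing the earlier allele. My instinct is to allow equal error on either side, but these models have a known tilt: they turn lengthy infections into strings of brief ones, with relapses coming too quickly. Suppose the upper limit were 40 days. I would book 120 days, yet with a true mean of 100, many infections would outlast the field team. We would lose the very endings we wanted to observe.

I therefore can't fix the months from that limit. The estimate is a probable lower bound, and its upper limit is no ceiling. Nor is there a standard multiplier to repair it. Once the first-year fit is available, I'll simulate our visits with means from the estimate up to several times it, varying shape, detectability and relapse rate, and refit under identical priors. I'll budget from the longest true mean that still gives estimates like ours. If even the longest does, I'll widen the grid and ask for an extendable end date.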